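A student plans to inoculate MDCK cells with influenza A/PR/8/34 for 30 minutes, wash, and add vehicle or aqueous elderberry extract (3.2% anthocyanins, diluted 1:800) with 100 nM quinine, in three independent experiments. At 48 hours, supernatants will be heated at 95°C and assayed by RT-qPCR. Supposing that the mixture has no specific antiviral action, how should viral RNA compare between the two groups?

The detail that stands out is that the mixture stays on the cells for 48 hours, and the readout depends on those cells remaining healthy enough to make virus. A treatment that damaged the monolayer could lower viral RNA without any specific antiviral action, so the question is whether these doses are likely to do that.

Quinine generally needs tens to hundreds of micromolar to harm cultured cells or appreciably disturb their acidic compartments. At 100 nM, it is at least a hundredfold below that range, and also far below the plasma concentrations used to treat malaria.

Diluting the extract 1:800 leaves 0.125% extract and 0.004% anthocyanins. That is roughly 40 µg/mL, or about 90 µM as cyanidin glucoside. Anthocyanin glycosides enter cells poorly and break down over hours in warm, neutral medium, and epithelial monolayers generally tolerate this sort of exposure. The extract is aqueous, so it brings no organic solvent, and its sugars and acids are too dilute to shift the osmolarity or pH of buffered medium appreciably. There is little reason to expect a trace of quinine to make it toxic. Host-cell damage sufficient to suppress virus production is therefore unlikely at these doses.

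Both groups also receive the same inoculum and wash before treatment begins, so they start with the same number of infected cells. With no specific antiviral action, replication should then proceed alike, and any virus-induced cell death will be shared by both.

Viral RNA at 48 hours should be about the same in treated and vehicle supernatants. The treated-to-vehicle ratio should be near 1, with Ct values typically within roughly a cycle of each other and no consistent direction of difference across the three experiments.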